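Partial achievement overstates success when the full task demands more. Fly larvae with weakened production of moulting hormone, for example, may moult once when fed cholesterol, probably using what enzyme activity remains. Scoring that as rescue overlooks their failure to develop further.

Similarly, a designed helical protein may fold and withstand heat while binding its target weakly, possibly because the helices are misaligned. A distant crosslink can greatly improve binding, a shortfall that the stability measurement never revealed. In each case the measurement stops short of the outcome.

Worked case.

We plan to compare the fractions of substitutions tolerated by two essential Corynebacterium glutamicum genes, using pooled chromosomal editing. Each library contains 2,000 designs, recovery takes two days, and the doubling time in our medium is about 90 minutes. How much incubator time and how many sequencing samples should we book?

The booking depends on when presence becomes trustworthy. A variant detected after recovery resembles the once-moulted larva or the folded protein, since its ability to sustain growth is unproven. In E. coli, defective variants can outlast recovery and vanish at gene-specific rates, inflating tolerance unevenly. Suspect the same here, as two early samples could give a false ranking.

After recovery and overnight expansion, book about 15 generations, or roughly 23 hours of exponential growth, in triplicate. Sequence each library after recovery and after expansion, then each culture at 5, 10 and 15 generations, making 22 samples. Reserve a spare day, because tolerance should be called only at a common generation where dropout has flattened for both genes.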